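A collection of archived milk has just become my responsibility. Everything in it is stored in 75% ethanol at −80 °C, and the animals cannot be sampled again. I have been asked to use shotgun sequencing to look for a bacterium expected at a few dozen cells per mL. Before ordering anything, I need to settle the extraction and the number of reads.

The usual choice would be total DNA extraction, on the assumption that ethanol-treated bacteria cannot withstand host depletion. Its flaw is that nearly every read goes to the animal, so my target could vanish. The assumption is also too pessimistic. Selective host lysis can leave bacteria detectable at tens of cells per mL even after this storage.

My default will thus be HostZERO. One millilitre of milk corresponds to 4 mL of the mixture, which I will pellet at 16,000 × g, free of supernatant and suspend in 200 µL of PBS. Host removal must finish before bead beating, or I would digest bacterial DNA too. Low yields are expected, and below 2 ng/µL I will put a fixed 50 µL into TruSeq Nano.

Ethanol tolerance rests on one species and one kit, so partial losses are possible. Before committing the archive, I will check on split samples that depletion raises target reads per million, with milk spiked before preservation clearly exceeding unspiked milk. Kit blanks will show whether extra Pseudomonadaceae come from reagents. Dividing the reads I need by the pilot's reads per million gives my depth in millions.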